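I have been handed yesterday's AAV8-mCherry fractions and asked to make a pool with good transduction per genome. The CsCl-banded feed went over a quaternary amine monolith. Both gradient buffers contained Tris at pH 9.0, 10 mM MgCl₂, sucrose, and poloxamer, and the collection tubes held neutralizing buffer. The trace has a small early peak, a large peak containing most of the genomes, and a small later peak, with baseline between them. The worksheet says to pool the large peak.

My first question is whether the large peak could be concealing anything I would want to remove. Full capsids with the VP1 N-terminus on the outside travel with normal ones through CsCl. They also largely merge with the main AAV8 peak when the column is run without magnesium. In that case, simply collecting the biggest peak would carry them into the product.

Here both buffers already contained 10 mM MgCl₂, which is the condition that separates them, and the later material is cleanly resolved. The overlap I was worried about does not apply. The fractions were also neutralized as they came off, so they have not been sitting at alkaline pH.

I will follow the worksheet. I will combine the tubes across the large peak, leave out both small peaks, exchange into formulation buffer, and measure the genome titer. I see no reason to screen buffers, repeat the run, or sacrifice yield with an unusually narrow cut. The pool can then go to our regular transduction assay.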